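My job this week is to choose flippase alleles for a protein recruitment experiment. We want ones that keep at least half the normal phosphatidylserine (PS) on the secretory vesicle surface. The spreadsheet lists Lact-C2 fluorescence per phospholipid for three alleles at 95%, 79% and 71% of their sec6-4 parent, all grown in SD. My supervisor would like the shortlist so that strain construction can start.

I should hold the shortlist until I have measured PS-free vesicles in the same medium and subtracted their signal. All three alleles seem to pass, but in SD even a strain with no PS might clear a raw cutoff of 50%.

I'll regrow the alleles and parent beside sec6-4 cho1Δ expressing the same probe, giving everything 1 mM ethanolamine. A value from rich medium won't do, since the background changes with medium. For each preparation, exposure is (r − b) / (1 − b), where r is the allele's signal and b is the cho1Δ signal, both relative to the parent.

Keeping half therefore requires r to reach (1 + b) / 2. If b is near two-thirds, a plausible but weakly supported value, the cutoff becomes about 83%. Only the first allele would pass, and the last would have almost nothing left.

Subtraction magnifies uncertainty, so I'll choose using independent preparations with clearly separated controls. I'll also treat borderline alleles cautiously, because equal background and a linear response are only assumptions.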